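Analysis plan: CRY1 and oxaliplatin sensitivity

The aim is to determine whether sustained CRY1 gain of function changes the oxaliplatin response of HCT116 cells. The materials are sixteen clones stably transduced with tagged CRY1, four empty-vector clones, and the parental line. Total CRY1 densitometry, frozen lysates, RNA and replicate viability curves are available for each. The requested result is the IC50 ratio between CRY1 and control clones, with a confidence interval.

Group membership determines this ratio and will be fixed before the viability curves are examined. Total CRY1 will serve as neither an entry criterion nor a measure of dose. Because CRY1 represses its own transcription and that of its stabilizing PER partners, active clones can fall below parental abundance. Sorting by densitometry could exclude them or mislabel them as loss of function.

A clone will qualify if it has detectable full-length tagged protein and reproducibly reduced DBP mRNA. DBP will be calculated as 2^(−ΔΔCt) against parental cells, with a nonglycolytic reference and a cutoff derived from control replicates. Reduced endogenous CRY1, PER1 and PER2, with raised BMAL1, will count as corroboration. Low totals will prompt checks for transcript silencing and epitope masking. Since protein decreases are sparsely documented, they will be permitted without being required.

We will fit log IC50 for each clone, compare qualifying and empty-vector clones using a Welch 95% interval, and back-transform the difference and its limits. Clones will be the replicates, and conclusions will refer to increased CRY1 activity.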